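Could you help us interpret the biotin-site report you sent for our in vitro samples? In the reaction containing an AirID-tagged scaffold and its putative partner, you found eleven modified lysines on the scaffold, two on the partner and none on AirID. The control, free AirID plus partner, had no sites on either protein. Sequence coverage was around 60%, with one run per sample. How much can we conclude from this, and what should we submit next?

The result shows that the fusion is active and suggests that the partner comes close to the scaffold, but it doesn't yet establish specific binding. Eleven sites on the scaffold are unsurprising because it is tethered to the enzyme. The two partner sites are the interesting ones, although the counts measure neither affinity nor extent of labelling, and they mark accessible lysines within reach rather than a binding interface.

Finding no sites on AirID is not a concern, since it labels itself poorly if at all, and the scaffold labelling demonstrates activity. Trace modification could still have been missed. At 60% coverage in a single run, any absence is weak evidence, particularly as biotinylation blocks trypsin cleavage at that lysine and changes the peptides produced. The blank control is encouraging, but active and inactive free AirID can both look like this, so its activity needs checking on a separate substrate.

Before making more samples, ask us to check the spectra and site localisation for the two partner peptides, and to look for their precursor signals in the control data at the same retention times. That can distinguish a real difference from a peptide that simply wasn't selected for fragmentation.

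Next, I would submit three independent reactions each of the fusion plus partner, free AirID plus partner, and a binding-defective scaffold fusion plus partner. If you have no such mutant, use an unrelated AirID fusion or compete with a tenfold excess of untagged scaffold. Add one reaction without ATP to reveal biotinylation acquired during expression. Match enzyme concentrations and incubation times, include a bystander such as BSA at the partner's molarity, and verify the free enzyme on an AviTag substrate.

Aim for roughly 5 to 10 µg of each protein, and check an aliquot by streptavidin blot first. Request peptide intensity comparisons, plus a second digest with Glu-C or chymotrypsin to improve coverage. Reproducible partner labelling that falls with the mutant or competitor would support a specific interaction, which BLI or ITC could then confirm.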